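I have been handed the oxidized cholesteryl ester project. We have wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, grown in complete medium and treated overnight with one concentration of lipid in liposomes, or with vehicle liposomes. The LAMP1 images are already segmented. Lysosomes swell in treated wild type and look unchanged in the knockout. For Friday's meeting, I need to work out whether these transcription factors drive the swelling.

What catches my eye is that the lipid must be internalized, and the deleted genes regulate the endolysosomal system. Even when fed, these knockouts can accumulate less dextran and gain no detectable cholesterol from liposomes. Their apparent protection could be failed delivery. The evidence is limited and labs disagree, so I must check our pair, then compare them at equal internal load.

1. I will run a dose and time grid with matched vehicle, going higher in the knockout.
2. I will wash the cells and measure total cholesterol, including early times before degradation differences affect retention. Load is treated minus vehicle content, each per milligram of protein. Imaging labeled lipid will tell me whether it reaches lysosomes.
3. Alongside, I will give a short pulse of dextran carrying a pH-insensitive dye. Shared settings must keep wild type unsaturated and the probably dimmer knockouts above background.
4. Most importantly, I will choose each line's dose to give the same load, ideally at several levels. I will adjust concentration before time, since swelling also depends on duration, check vehicle toxicity at every dose, and keep an equal-dose comparison.
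5. I will remeasure load in the main experiment and fit area = genotype + load + genotype × load where loads overlap. One curve would point to delivery, while separate curves would support a role after uptake.
6. Without overlap, I will call the question unresolved and try another delivery route, or load cells before acutely depleting the factors.
7. I will look for nuclear translocation and target gene induction in wild type, whose absence would weaken the claim. Rescue alone cannot settle it, because it might just restore uptake.

If loads already agree, our present design is adequate. Until I know, Friday's slide can describe only the knockout's total effect, uptake included.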